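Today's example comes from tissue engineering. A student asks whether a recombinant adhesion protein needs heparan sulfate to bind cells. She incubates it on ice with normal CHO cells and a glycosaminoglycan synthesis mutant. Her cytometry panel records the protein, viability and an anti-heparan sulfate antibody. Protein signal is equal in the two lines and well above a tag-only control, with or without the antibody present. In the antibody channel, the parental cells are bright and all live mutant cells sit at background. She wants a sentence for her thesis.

The usual approach is to read equal binding as independence, and its weakness is that it trusts the label on the flask. A deficient line may carry cells that produce heparan sulfate, and they can become dominant within weeks, however low the starting passage. If they make up a fraction f, you see only one minus f times the real difference in means. You could end up comparing two largely positive cultures, and you would need to isolate a negative clone and start again.

Now look at her antibody channel. It tells us the phenotype of each cell at the moment of the experiment. The bright parent shows that the stain works, and the mutant is negative throughout. There is no hidden population diluting the contrast, and cloning would gain her nothing.

She therefore proceeds normally. She subtracts the unstained median for each line and compares what remains, with the tag-only sample addressing assay background. Her thesis can say that binding did not require heparan sulfate under the conditions tested. Identifying the actual binding partner is a separate question.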